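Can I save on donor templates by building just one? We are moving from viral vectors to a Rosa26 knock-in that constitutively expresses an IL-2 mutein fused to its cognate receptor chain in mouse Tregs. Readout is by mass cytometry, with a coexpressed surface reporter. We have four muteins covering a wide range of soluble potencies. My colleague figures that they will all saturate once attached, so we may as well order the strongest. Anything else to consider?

Best answer: Order the weak ones too. High local concentration tells you that the ligand will bind, but says nothing about how long the receptor remains usable. A potent fusion can look almost like no cytokine, while a poor soluble agonist keeps cells signaling and dividing. Your knock-in still makes ligand and receptor as one molecule, so the concern carries over.

Put most of your budget into crossing the affinity series with linkers, provisionally favoring the weak, selective muteins. Model the gap between termini and span it several ways. For roughly 41 Å, try 15–26 residues, in both CD25-derived and glycine-serine versions. Linker preference varies by ligand, so a single linker cannot rank them.

Next, remove cytokine and barcode your samples together with starved and fed controls. Read phospho-STAT5 when expression first appears and around day three. The early point is about 15–18 hours with transduction, but establish it for your knock-in. Gate on unedited cells from each well as well, to catch activation of neighbors.

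Pick the winner by dividing its reporter-positive fraction on day five of withdrawal by its fraction on day one. Back that up with Bcl-2 and a parallel dye-dilution assay on a fluorescence cytometer. A phospho-STAT5 snapshot is insufficient.

If something fails, investigate before strengthening it. Signal that rises and falls with Socs2 and Cish induction points toward feedback. Signal that never rises, with transgene RNA present and those genes quiet, points upstream. Stain surface versus total fusion, because the reporter cannot stand in for it.

Finally, test responses to native IL-2 and other common gamma-chain cytokines, and consider moving the winner to Foxp3. Rosa26 would also support any contaminating autoreactive conventional cells that were edited.

The evidence is limited, and early receptor degradation is only a proposed explanation. Weaker will not always win, which is why you build all four.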